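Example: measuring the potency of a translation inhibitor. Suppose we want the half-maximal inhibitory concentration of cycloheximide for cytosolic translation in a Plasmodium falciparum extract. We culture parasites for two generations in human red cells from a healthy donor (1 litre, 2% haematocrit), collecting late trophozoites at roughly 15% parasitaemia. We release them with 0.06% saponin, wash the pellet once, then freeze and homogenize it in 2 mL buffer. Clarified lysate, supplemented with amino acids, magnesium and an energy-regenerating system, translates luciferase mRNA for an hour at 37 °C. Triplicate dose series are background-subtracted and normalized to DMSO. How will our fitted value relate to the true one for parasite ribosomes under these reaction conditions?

Saponin permeabilizes the cholesterol-rich red cell membrane and the parasitophorous vacuole while leaving the parasite's plasma membrane largely intact. Host cytosol escapes into the supernatant, and the parasites pellet with their ribosomes inside. Homogenization then releases their translation machinery, and luciferase output reports how well it works at each drug concentration.

Cycloheximide also inhibits human ribosomes, so could the curve partly describe the host, especially after only one wash? For that to happen, human ribosomes would have to make an appreciable share of the luciferase. Mature red cells have none. Reticulocytes do, but they make up only about 1% of healthy donor red cells, and they lose their ribosomes over a day or two at 37 °C, whereas two parasite generations take roughly four days. Most of any remaining host cytosol is then discarded after saponin treatment. White cells start at roughly one per thousand red cells and are largely removed when blood is prepared for culture.

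Against these traces, the culture contains about 20 mL of packed cells, or roughly 2 × 10¹¹ red cells. At 15% parasitaemia, that gives roughly 3 × 10¹⁰ trophozoites, collected at a stage when they are rich in ribosomes. The host contribution is too small to move the midpoint appreciably. The parasite's mitochondrial and apicoplast ribosomes do not complicate matters either, since they are scarce and are not suited to translating this reporter in a cytosolic extract.

Background subtraction sets the bottom of the curve, and the DMSO wells set the top, so the midpoint is the added concentration that halves parasite cytosolic translation in this reaction.

**The fitted value should match the true half-maximal inhibitory concentration for parasite ribosomes under these conditions, within ordinary pipetting and fitting error.**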